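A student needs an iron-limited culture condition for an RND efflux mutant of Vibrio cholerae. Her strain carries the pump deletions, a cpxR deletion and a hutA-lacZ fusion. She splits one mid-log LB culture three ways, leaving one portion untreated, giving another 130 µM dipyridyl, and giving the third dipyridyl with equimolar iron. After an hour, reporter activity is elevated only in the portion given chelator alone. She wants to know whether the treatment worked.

Most people would divide treated activity by untreated activity and read the iron-reversible rise as limitation. Whether that holds follows from the promoter's inputs. Expression of hutA rises when Fur releases it or CpxR induces it. Efflux loss activates Cpx and iron quiets it, so the inputs are confounded whenever such a mutant has CpxR. Her strain has none, and all three portions share one genotype. That leaves Fur release to explain induction by chelator and reversal by iron. She can calculate the usual ratio and proceed with this condition.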